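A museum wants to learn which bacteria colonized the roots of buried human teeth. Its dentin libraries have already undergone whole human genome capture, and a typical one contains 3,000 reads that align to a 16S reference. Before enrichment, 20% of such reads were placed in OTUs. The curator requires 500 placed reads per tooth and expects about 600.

**Question 1. What yield should the curator plan for?**

She should expect about 90–180 reads. Her estimate assumes that assignment is unaffected by capture, but dentin may keep only 0.15–0.3 of its shotgun rate. Multiply the captured 16S count, the shotgun rate, and that ratio: 3,000 × 0.2 × 0.15–0.3. These teeth may be impossible to profile from the captured data.

**Question 2. Would a steady 16S proportion or longer human fragments restore confidence in 600?**

They would not, because reads can align as 16S and still fail OTU picking. Even calculus that stays under 1% human can lose about half its assignment rate despite both signs. Its phylum profile tends to survive, but that should be checked afresh for dentin.

**Question 3. What should she do before paying for more reads?**

The ratio is a rough guide with little evidence behind it, so she should calculate her own from several libraries processed identically with and without capture. She should also measure duplication, which capture can increase sharply. If few unique molecules remain, sequencing uncaptured library is the better choice.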